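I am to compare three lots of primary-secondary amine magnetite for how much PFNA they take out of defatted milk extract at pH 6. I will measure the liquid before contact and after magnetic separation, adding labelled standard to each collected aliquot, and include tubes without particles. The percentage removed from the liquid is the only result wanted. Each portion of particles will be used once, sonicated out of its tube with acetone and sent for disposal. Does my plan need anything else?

That acetone rinse gives me a moment's pause. Brief sonication in plain acetone elutes long-chain PFAS from particles loaded this way, with no base required, and methanol and acetonitrile also release them. If I were recovering PFNA from the particles to measure its concentration in milk, the acetone would be my sample, and discarding an organic wash unchecked could ruin the measurement.

Here, though, my result comes entirely from the liquid before and after contact. Both aliquots are collected before any acetone touches the particles, and the particles are never reused. Whether the rinse releases a little of the PFNA or all of it, the answer stays the same.

I will calculate percentage removal as 100 times the fall in concentration divided by the starting concentration. The tubes without particles will show whether PFNA disappears for other reasons, such as sticking to the walls. No elution check is needed for this comparison. I will run it as written and dispose of the particles and rinse as PFAS-containing waste.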